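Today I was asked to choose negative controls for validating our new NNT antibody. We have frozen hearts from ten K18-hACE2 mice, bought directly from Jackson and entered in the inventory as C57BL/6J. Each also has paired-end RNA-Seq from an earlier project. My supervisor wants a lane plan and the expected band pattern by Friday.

I can only predict a blank lane if that mouse has two deleted Nnt copies. Pure C57BL/6J would, but this line was founded with SJL/J, which has functional Nnt. Despite the Jackson invoice, all ten hearts could contain NNT, and I might reject a good antibody for detecting it.

The raw reads can settle this mouse by mouse. I'll pull retained exon 2 and deleted exon 9 from a full-length transcript, since the reference genome is itself C57BL/6J, and verify the numbering against the deletion. Then I'll count pairs in which either mate has an exact 31-base match.

Where both exons are well supported, I'll predict full-length NNT. Where exon 2 is abundant and exon 9 absent, I'll check depth by multiplying the exon 2 count by half the exon 9 to exon 2 ratio of comparable carriers. Only a result well above five earns a negative control lane.

Anything doubtful gets PCR for both alleles. Until then, my lane plan will say that either outcome is plausible.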